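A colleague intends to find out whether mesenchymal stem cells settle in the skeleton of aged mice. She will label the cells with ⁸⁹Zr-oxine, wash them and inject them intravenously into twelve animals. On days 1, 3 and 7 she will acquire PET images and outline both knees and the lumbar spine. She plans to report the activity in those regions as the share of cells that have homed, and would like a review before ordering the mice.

Add deferoxamine for the main group, at 50 mg/kg intramuscularly, 30 minutes before the cells and then three times daily until the last scan. As written, the plan will overestimate homing, because ⁸⁹Zr leaves the cells and deposits in the very knees and vertebrae she means to outline. Washing before injection cannot prevent that later release. This chelator removes nearly all the false signal by about day 3. She should leave a comparison group unchelated, base her estimate on the treated animals at days 3 and 7, and confirm any apparent homing by donor-specific qPCR.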